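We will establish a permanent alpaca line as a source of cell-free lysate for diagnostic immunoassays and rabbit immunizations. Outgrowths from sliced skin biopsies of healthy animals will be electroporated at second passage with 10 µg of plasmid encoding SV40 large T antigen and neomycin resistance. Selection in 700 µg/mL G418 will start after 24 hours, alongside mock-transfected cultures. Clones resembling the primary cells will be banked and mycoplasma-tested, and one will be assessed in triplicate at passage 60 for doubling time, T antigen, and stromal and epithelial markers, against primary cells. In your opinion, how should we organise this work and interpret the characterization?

My first thought is that T antigen could make these cells tumorigenic. That would matter if live cells could engraft, but the rabbits receive cell-free lysate and would reject alpaca cells anyway. Clarifying and filtering the lysate is enough.

Next I wonder whether selection outruns resistance. Expression begins within hours, whereas G418 takes roughly one to two weeks to clear a culture, so starting at 24 hours is reasonable. Mock cultures will confirm the dose. A million surviving cells, with stable integration at roughly one in ten thousand, would give about a hundred colonies.

Could lifespan merely be extended? Primary cells might manage a few tens of doublings, with T antigen adding perhaps twenty or thirty. Sixty passages at 1:3 give about 95, plus roughly twenty during cloning, so steady growth then is good evidence of immortalization.

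I would proceed as planned, banking early, logging doublings and carrying several clones in case some enter crisis. Since fibroblasts usually dominate passaged skin outgrowths, I expect nuclear T antigen, vimentin without cytokeratin, and growth at least as fast as early-passage primary cells. I would read that as an immortalized stromal line suitable for lysate, with the triplicates describing that one clone.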